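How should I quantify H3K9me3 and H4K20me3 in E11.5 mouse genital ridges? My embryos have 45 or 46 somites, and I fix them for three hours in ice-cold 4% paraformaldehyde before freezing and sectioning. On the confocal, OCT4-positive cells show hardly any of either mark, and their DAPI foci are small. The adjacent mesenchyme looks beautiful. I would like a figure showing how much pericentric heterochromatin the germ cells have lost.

Restain before you quantify. With routine fixation, germ cells at this age can look negative for marks they still carry, even while the mesenchyme stains well. The decisive change is a second fixation on the slide. Antigen retrieval is no substitute, as citrate alone does not prevent false H4K20me3 loss in paraffin.

1. Keep your three-hour cold fixation and your cryosections, since H3K9me3 is unreliable in paraffin.
2. Thaw the slides and wash off the embedding medium in PBS.
3. Post-fix for 30 minutes at 37 °C, for which 4% paraformaldehyde is a reasonable choice, and rinse briefly in PBS. Include a comparison slide fixed for ten minutes at room temperature, which is insufficient and will expose any dependence on fixation.
4. Skip heat retrieval. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum.
5. Incubate overnight at 4 °C with antibodies to the mark and OCT4, then wash and apply secondary antibodies and DAPI.
6. Confirm with nuclear spreads, which are more consistent. Digest fresh, pooled gonadal regions in a trypsin-like enzyme for six minutes at 37 °C, and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain.
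7. At identical imaging settings, compare mean germ cell and somatic intensities across whole nuclei and within above-background regions that coincide with dense DAPI.

Your small DAPI foci do not establish loss, because germ cell pericentromeres cluster less. Call a mark lost only when post-fixed sections and spreads agree. Expect H3K9me3 to persist with some reduction, and H4K20me3 to be clearly lower but present.

The support from sections is limited and qualitative, and altered epitope availability is only a suspected explanation, so rely on your own comparison slide and spreads.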